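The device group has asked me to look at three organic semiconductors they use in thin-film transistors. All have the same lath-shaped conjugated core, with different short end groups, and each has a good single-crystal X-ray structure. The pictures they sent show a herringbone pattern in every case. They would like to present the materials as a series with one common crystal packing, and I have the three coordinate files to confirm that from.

Ordinarily I'd overlay the default 15 molecules in Mercury, but with laths that cluster may never leave one double layer. I could get a perfect score for the herringbone and learn nothing about how the layers sit on each other. Swapping to XPac and trusting its 3-D label has a different weakness. Every other molecule can form a matching periodic framework, leaving half the crystal unexplained. I need the two together.

First I'll choose equivalent core atoms and put all three pairs through XPac with its default tolerances. For each 3-D construct, the main job is to display it and see whether any molecules are passed over. A small value of x, the dissimilarity index, can't tell me, because omitted molecules don't contribute.

Next comes Crystal Packing Similarity, set to allow molecular differences, with distances within 20% and angles within 20°. Twenty molecules is my minimum, and for this shape I'll use 30 if the workstation copes. That number is a rule of thumb, so I'll look at whether the cluster actually crosses into the next double layer and increase it otherwise. Where a molecule only just fails, I'll examine whether it is placed differently or my limits are too tight.

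Then I'll note each RMSD with its match count, as RMSD also leaves out the failures. Last, I'll transform the cells to a common setting. If an axis doubles, I want to know why.

A pair earns "isostructural" when its 3-D construct takes in all molecules and the large cluster matches in full. I'll send the group x, the count, the RMSD, and the atoms and tolerances. For anything less, I'll describe the common layer or subset and the differences outside it, without assuming that two pairs share the same layer.

I don't know how often these false matches occur. The series may well be uniform, and the overlays will let me see.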